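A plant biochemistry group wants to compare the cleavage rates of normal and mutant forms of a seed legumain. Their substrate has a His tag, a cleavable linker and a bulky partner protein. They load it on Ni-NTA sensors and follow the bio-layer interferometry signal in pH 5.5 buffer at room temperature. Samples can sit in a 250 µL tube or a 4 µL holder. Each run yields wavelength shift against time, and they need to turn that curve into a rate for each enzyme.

Let S be the signal from freshly loaded substrate. Cutting removes a fraction f of each molecule's signal, with rate constant c. Intact molecules also leave, with net rate constant L. At early times,

−dS/dt ≈ f·c·S + L·S.

Only the first term measures the enzyme. Acid weakens the tag's binding, and in a tube at pH 5.5, L can amount to a few percent per minute. Running everything in tubes thus adds a false rate to both enzymes and makes a weak mutant look closer to normal.

In a 4 µL drop, L is close to zero, probably because tagged molecules rebind from the small volume. Cleaved partners have no tag, so the first term survives. The procedure follows from making L negligible before enzyme arrives.

1. Using one reaction buffer and 2200 rpm throughout, establish the zero for 30 seconds in a 250 µL tube.
2. Fix S by saturating the sensor in a 4 µL drop, trying 14 µM substrate for 60 seconds.
3. Remove surplus protein in a tube for 60 seconds. L is appreciable here, so waiting for a plateau only wastes substrate.
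4. Move to a fresh 4 µL buffer drop for 30 seconds. The vessel shift passes and the trace should become level.
5. Substitute 4 µL of protease for that drop.
6. Fit the straight portion from about 2 to 10 seconds. Then rate = −ΔS/Δt − drop blank rate, in nm/s.

The tube's L does not apply to the drop and must not be subtracted. Since rate scales with S, compare at equal loading and within the proportional enzyme range. Since f is below one, signal remains after digestion. Km and kcat require another assay, as surface concentration is poorly defined.

The assumption that L vanishes rests on narrow evidence. Verify it with buffer and inactive enzyme for the full measurement time, keeping drops under about five minutes. If those traces fall, change the capture chemistry.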